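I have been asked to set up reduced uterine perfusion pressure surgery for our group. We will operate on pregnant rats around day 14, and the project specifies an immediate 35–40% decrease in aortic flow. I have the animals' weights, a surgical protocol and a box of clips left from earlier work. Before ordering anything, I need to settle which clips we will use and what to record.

My first job is to pin down the target: the vessel is the distal aorta, the quantity is flow, and the time is the first minutes after placement. I can only borrow a size from a calibration that matches all three.

That rules out the customary 0.20–0.23 mm gap, tempting as its "40% reduction" sounds. At placement, I should expect 0.23 mm to remove roughly 85% of aortic flow, and anything tighter to be at least as severe. Pressure figures answer another question, and the milder tissue deficits seen days later probably reflect compensation.

I will therefore start near 0.43 mm (0.017 inch). The evidence is sparse and that size comes from older calibration, so I will also order 0.38 and 0.48 mm spacers and test the gap myself.

In each pilot dam, I will seat a transit-time probe downstream of the clip site, between the renal arteries and the iliac bifurcation. I need ten minutes of baseline and five minutes with the clip on, keeping anesthesia constant so that it doesn't shift the flow. Each dam gets her own value of 100 × (1 − flow after / flow before). Above 40%, I go wider, and below 35%, I go narrower. My steps must be small because flow isn't proportional to gap. A change in animal size or clip design means doing this again.

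Afterward I will check hindlimb function, fetal survival and blood pressure. Tight clips sometimes cause paraplegia, and the full conventional operation can cost over half the litter. I also can't promise that my wider clip will give the same hypertension.

I should confirm the group's intent, too. If they really want to replicate conventional RUPP, I will keep its gap and call the restriction severe. If they only need uteroplacental restriction, 0.10 mm clips on both uterine and both ovarian arteries would spare aortic flow, though fetal loss would stay high.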